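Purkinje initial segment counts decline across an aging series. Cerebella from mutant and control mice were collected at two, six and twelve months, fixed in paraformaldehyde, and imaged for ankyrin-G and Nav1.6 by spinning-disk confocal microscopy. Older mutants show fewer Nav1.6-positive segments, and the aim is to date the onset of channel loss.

Comparing age-matched counts assumes that unstained segments lack Nav1.6, but paraformaldehyde or a weak antibody can conceal it unequally between groups. Before reporting any reduction, restain using tissue fixed in 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), with an antibody that labels nearly all control segments. The deficit may disappear. Locate segments by their Kv1.2-positive pinceaux, confirming these persist in every group, because ankyrin-G crowds the granule layer. Glyoxal's own contribution is uncertain, so check it by changing only the fixative.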